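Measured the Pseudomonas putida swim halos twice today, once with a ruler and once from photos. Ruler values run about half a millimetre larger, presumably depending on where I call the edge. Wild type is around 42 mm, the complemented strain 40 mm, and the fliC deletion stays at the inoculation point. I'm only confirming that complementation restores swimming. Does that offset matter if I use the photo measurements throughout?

No, the offset doesn't matter. Half a millimetre is about 1% of the halo diameter and is what you'd expect from judging a diffuse edge in two ways. With the complemented strain at 40 mm, wild type at 42 mm and the deletion not spreading, complementation clearly restores swimming.

Use the photos throughout, with the same edge criterion and a scale at the height of the agar. I'd describe the result as restored to near wild type levels, and there's no need to chase the remaining 2 mm. If it's going in a figure, show one plate with all three strains and give the diameters from three independent cultures at the same incubation time.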